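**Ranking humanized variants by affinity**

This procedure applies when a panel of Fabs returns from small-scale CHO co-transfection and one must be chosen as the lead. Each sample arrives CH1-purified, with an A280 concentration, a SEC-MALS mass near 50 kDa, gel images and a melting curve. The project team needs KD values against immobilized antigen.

1. **Establish chain pairing by non-reduced intact LC-MS.** Compare the peaks with calculated Fd–light, Fd–Fd and light–light masses, allowing for modifications and subtracting 2 Da per disulfide. Some Fd (VH-CH1) chains are secreted as stable homodimers, which pass all the supplied checks.
2. **Examine every variant.** Self-pairing depends on sequence, so close relatives can differ.
3. **Quantify affected samples.** Measure the calibrated molar Fd:light ratio, R, after reducing and resolving the chains. With only Fab and Fd dimer present, the dimer fraction is (R−1)/(R+1).
4. **Correct the concentration before fitting.** Multiply total molarity by 2/(R+1). A sample that is half nonbinding dimer otherwise appears to have twice its true KD, which can change the ranking. Protein from an Fd-only transfection lets you confirm that the dimer does not bind.
5. **Remake affected finalists with more light-chain plasmid.** A fivefold excess is a starting point with limited evidence behind it, so recheck intact mass and binding before choosing the lead.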